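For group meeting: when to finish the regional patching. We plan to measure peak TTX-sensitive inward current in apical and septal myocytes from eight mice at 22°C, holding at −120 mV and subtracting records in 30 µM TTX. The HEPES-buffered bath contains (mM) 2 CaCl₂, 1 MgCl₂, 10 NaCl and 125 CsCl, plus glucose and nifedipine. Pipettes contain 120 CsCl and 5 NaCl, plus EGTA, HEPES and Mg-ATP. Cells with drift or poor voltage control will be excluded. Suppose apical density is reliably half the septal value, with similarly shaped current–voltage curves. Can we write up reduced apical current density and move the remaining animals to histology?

The first concern with cardiac sodium current is loss of voltage control. Here, 10 mM external sodium and recording at 22°C keep the current manageable, and poorly clamped cells are excluded. Similar current–voltage shapes further argue against a regional clamp error large enough to produce a twofold difference. The sodium gradient predicts reversal near +18 mV, leaving ample driving force at the expected peak.

A difference in availability could mimic lower density, but holding at −120 mV should remove most inactivation in both regions. Incomplete block is another candidate because Nav1.5 is relatively resistant to TTX. With half block at roughly 1 to 2 µM, however, 30 µM removes well over nine tenths of the current, and the more sensitive neuronal isoforms are blocked as well. The remainder is too small to explain a halving.

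Contamination also looks minor. Caesium suppresses potassium currents, nifedipine suppresses L-type calcium current, and subtraction removes stable background. Calcium and magnesium partly block sodium channels, but both regions see the same bath. Dividing by capacitance accounts for cell size, and sampling both regions from eight mice gives reasonable replication, taking “reliably” to mean that the difference holds across animals.

None of these alternatives is likely to account for the supposed result. It would be reasonable to write up lower peak TTX-sensitive current density in apical than septal myocytes under these recording conditions, and to move the remaining animals to histology.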